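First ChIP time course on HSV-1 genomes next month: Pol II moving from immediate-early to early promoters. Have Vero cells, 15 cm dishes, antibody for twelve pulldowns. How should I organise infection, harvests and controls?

I'd harvest at 1, 2 and 4 hours, with Pol II and IgG pulldowns at each, in three independent infections. That uses nine Pol II pulldowns, leaving one for a pilot, one for mock and one for a 4 hour cycloheximide sample (100 µg/ml from 30 minutes before infection), which should retain the immediate-early pattern.

Use one nearly confluent dish per sample at MOI 20. Adsorb for an hour at 4°C, wash cold, shift rapidly to 39°C with prewarmed medium at time zero, and hold there, mock included. Even with synchronised entry, cells can start expression hours apart at 37°C, mixing your two stages. The extra warmth and, less so, the high dose narrow that spread. The gain at native promoters is uncertain and heat alters host transcription, so first compare ICP4 onset by staining at both temperatures, and keep 37°C if it is no tighter.

Fix in 1% formaldehyde for 10 minutes, quench with 125 mM glycine, and freeze the washed pellets so each series can be processed together. Check warming and optimise shearing to 200 to 500 bp on spare dishes first, which costs no antibody.

Run qPCR for the ICP4 and ICP27 promoters against TK and ICP8, with gC as a late comparison. Add gene body amplicons, since promoter Pol II may be paused. Host GAPDH and a gene desert check the pulldown, but match primers to green monkey sequence and don't normalise to GAPDH, which loses Pol II during infection.

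Save 2 to 5% input from every sample and report percent input, because genomes start replicating by about 3 hours. If replication would confuse your interpretation, swap the cycloheximide control for phosphonoacetic acid.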